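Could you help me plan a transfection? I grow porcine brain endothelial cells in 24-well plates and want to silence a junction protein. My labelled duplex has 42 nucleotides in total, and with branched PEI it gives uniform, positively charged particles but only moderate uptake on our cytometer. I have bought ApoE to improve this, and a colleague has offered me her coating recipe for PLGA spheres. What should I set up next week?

Check her recipe for polysorbate 80, and drop that step if it is there. It helps solid spheres hold ApoE, but it can leave polyplexes entering cells no better than naked siRNA. You would get no warning, since diameter and charge can look fine and ApoE binding can even rise.

1. Calculate PEI in pg as pmol siRNA × nucleotides per duplex × N/P ratio × 43. At N/P 7, your 50 pmol per well needs about 0.63 µg.
2. Pipette it into the siRNA in 10 mM HEPES, pH 7.2, and allow 30 minutes.
3. Bring ApoE to 12.5 µg/mL and leave the tube on the bench for an hour. That concentration is unoptimized, so try others too.
4. Dose for 24 hours without serum, including free siRNA and volume-matched uncoated wells.
5. Add trypan blue before cytometry, and measure silencing separately.

With PEI, you may gain only a tenth or two in uptake and see no useful knockdown. A hydrophobic polymer should benefit more. Your cells may behave differently, so let your controls decide.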